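A spacecraft dust analyser is meant to classify ice grains by composition. Some recordings omit a sodium line that helps define salty grains, and phosphate-rich grains, lacking other identifying peaks, probably slip out of that class.

Geneticists can likewise underestimate the loss of parent-specific DNA methylation by scoring only catalogued intervals, when informative sites lie just beyond their edges. In each case, a narrow definition can hide one kind of real example.

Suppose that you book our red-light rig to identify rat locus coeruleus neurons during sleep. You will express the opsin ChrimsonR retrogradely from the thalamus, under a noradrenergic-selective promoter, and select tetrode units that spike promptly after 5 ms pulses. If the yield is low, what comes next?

Your selection also recognises only textbook responses, so feeble ones will register as absent. The prompt spike corresponds to the sodium line, and weakly expressing, slowly charging cells to the missed grains. You might blame a successful injection.

With blue-light channelrhodopsin confined to these noradrenergic cells, long-pulse responders should count as tagged, because neighbours appear to be inhibited. Results across labs are mixed, and the extension to ChrimsonR needs testing.

Before reinjecting, we recommend ten to twenty 1 s pulses, 15–20 s apart, piloting the power. Seek consistent increases over the preceding second (p < 0.01) with matching waveforms. Check expression histologically, test opsin-free animals for light-induced arousal, and collision-test several slow units. If those checks pass, accept slow responders as tagged.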